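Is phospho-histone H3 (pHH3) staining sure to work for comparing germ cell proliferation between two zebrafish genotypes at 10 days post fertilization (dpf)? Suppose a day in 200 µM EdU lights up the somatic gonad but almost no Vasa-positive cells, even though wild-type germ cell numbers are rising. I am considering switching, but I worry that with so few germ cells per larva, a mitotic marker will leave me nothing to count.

No, it is not guaranteed, but switching is right in your case. Rising numbers show that your EdU is missing proliferation, and trusting the labeled soma would have you call multiplying cells quiescent. Poor incorporation and stalled replication are both possible explanations, so don't assume that more EdU will help.

The stain need not be sparse. With amplification and nucleus-wide scoring, it can mark roughly half of wild-type germ cells at 10 dpf, though far fewer at 8 dpf. Results differ between labs for both EdU and this percentage, so try about ten of your own wild types first.

Fix unexposed larvae in 4% paraformaldehyde overnight at 4°C. Detect pHH3 with an HRP-conjugated secondary and tyramide, co-stain for Vasa, and include a no-primary control. Score germ cells with signal throughout the nucleus. Match ages closely, and read the percentage as a relative index, not a division rate.

If the pilot gives enough positive cells, compare genotypes this way, backed by whole-gonad counts. If it does not, base the comparison on counts over time.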